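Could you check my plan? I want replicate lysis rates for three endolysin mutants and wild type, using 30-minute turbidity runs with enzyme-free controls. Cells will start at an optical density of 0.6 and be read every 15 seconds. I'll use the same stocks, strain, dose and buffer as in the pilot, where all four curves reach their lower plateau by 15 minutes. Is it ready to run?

Short runs on mutants invite suspicion, because a cutoff chosen for quick samples can hide slower ones. Cancer lines can likewise seem resistant to an MTAP enzyme inhibitor at six days, yet respond by twelve. Some impaired endolysins lag over an hour before lysing rapidly, which is why unfamiliar variants get at least three hours.

But the error needs a sample that hasn't finished when recording stops. Your slowest is done in half the allotted time, under these very conditions, and that is exactly when a short run is justified.

Go ahead with 30 minutes. Correct for control decay, and report maximal rate and lag separately, marking the lag as unresolved wherever the decline begins immediately.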